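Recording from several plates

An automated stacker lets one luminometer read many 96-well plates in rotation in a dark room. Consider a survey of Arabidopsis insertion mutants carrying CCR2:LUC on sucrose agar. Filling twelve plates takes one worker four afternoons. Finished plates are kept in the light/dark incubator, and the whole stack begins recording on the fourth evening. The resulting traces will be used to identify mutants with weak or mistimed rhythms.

A shared start does not give these plates a shared history. The first have spent three more cycles in wells than the last. Such cycles can progressively damp rhythms in darkness and postpone peaks by around an hour apiece, so ordinary seedlings loaded early may pass for clock mutants.

Make each run only as large as can be loaded late in one light period. Entrain on growth plates, transfer at about six days old, and start the stack that dusk. Sow separately for later runs, and include the parental line on every plate.

Apply FFT nonlinear least squares to a fixed window of three or more cycles. Give every unfitted seedling a relative amplitude error of 1, then average over all seedlings, since omitting failures hides the weakest rhythms. A higher mean indicates poorer rhythmicity. State the failure percentage alongside it.

The cause of this decline is unknown, and support comes mainly from one reporter. Before assuming it holds in constant light or larger vessels, compare equally aged controls housed there for zero to three cycles before recording.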